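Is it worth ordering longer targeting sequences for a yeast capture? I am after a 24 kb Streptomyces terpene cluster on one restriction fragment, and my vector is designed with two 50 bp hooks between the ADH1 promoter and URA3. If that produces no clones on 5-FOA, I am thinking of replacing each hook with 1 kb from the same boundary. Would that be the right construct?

Use 1 kb arms, but put them outside the whole cassette, because the promoter-gene gap only tolerates about 130 bp. Build left arm, ADH1 promoter, short linker, URA3, right arm, and linearize at a unique site in the linker. Rejoined vector restores URA3 and kills the cell on 5-FOA, while capture swaps the cassette for your cluster. This recovers Streptomyces clusters that short hooks miss. Select for your backbone marker on 5-FOA in URA3-deficient yeast. Some background persists, so choose colonies that are PCR-positive at both ends and the middle.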